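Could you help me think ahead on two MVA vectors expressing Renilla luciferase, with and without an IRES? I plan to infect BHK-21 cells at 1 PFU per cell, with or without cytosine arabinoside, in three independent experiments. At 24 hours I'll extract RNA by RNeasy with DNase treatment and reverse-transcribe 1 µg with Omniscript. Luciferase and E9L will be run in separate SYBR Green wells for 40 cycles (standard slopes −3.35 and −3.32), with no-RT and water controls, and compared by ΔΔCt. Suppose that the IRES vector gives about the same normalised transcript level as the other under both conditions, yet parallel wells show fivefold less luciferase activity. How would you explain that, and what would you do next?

Let's start with what ΔΔCt assumes. It needs similar amplification efficiencies, and our slopes give 1.99-fold and 2.00-fold per cycle. Even across ten cycles, that is only about a 6% error, and most cancels between vectors.

It also treats each amplicon as a discrete messenger, as with cellular genes. Late poxvirus transcription reads through neighbouring genes, so at 24 hours we may count RNA that cannot make luciferase. However, cytosine arabinoside restricts us to early transcripts, which mostly terminate properly, and the vectors still match. Readthrough is therefore unlikely to hide a fivefold deficit.

Finally, E9L normalisation cancels infection differences, whereas luciferase activity does not. We would need a roughly fivefold dosing error, which is unlikely with properly titred stocks and would show as an E9L shift of about 2.3 cycles in the drug-treated wells.

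Our best explanation is that the IRES transcript is translated less efficiently, plausibly because its structured leader impedes scanning on capped viral mRNA while internal initiation compensates poorly. Next we would check the IRES junction and start codon by sequencing, confirm lower protein by immunoblot, and compare polysome loading. For maximal expression, we would use the vector without the IRES.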